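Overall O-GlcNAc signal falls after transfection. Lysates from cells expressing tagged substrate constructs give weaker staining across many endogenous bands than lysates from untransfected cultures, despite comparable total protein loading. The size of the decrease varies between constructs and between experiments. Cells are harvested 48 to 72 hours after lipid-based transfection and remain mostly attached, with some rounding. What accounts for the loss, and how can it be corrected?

The likeliest cause is the condition of the cultures after transfection. Lipid toxicity, heavy expression and two to three days in spent medium can all shift O-GlcNAc levels, and the rounding and variability fit that. Stress can also raise O-GlcNAc, however, so a construct effect is worth testing: an abundant substrate that binds OGT tightly may divert it from endogenous proteins.

To separate these, compare untransfected cells, lipid alone, empty vector, GFP and your worst construct at 24 and 48 hours, matching confluence at harvest. Loss in the transfection controls implicates the procedure or expression burden. Loss only with your substrate, increasing with its expression, suggests competition. Blot for OGT and OGA too, in case their levels have changed.

For the next attempt, halve the DNA and lipid, change the medium after four to six hours, and harvest at 24 to 36 hours. Feed every dish the same fresh medium a few hours beforehand. Lyse cold with 1 to 10 µM Thiamet-G to prevent sugar removal in the extract, but avoid treating live cells, which would mask the effect.

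If the decrease persists, dilute the construct five- to tenfold with empty vector or use an inducible stable line. Compare constructs at matched expression levels that leave the endogenous bands unchanged.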